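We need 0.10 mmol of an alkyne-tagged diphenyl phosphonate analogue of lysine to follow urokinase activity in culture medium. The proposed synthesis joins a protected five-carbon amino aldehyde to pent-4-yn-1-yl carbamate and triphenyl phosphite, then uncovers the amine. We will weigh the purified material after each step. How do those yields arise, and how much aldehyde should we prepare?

The usual approach puts two Boc groups on the amine, but this leaves condensation yields at 5% or below.

Product forms only from aldehyde that remains available to the carbamate. A mono-Boc nitrogen competes by attacking its own aldehyde and closing a ring. If the Lewis acid removes one of two Boc groups, which is plausible but unproven, that pathway reopens. The mask should therefore be non-nucleophilic, tolerate the catalyst and come off without harming the esters. An azide meets all three requirements.

Accordingly, condense 5-azidopentanal using catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, excluding reductants. Substituted phosphites may need other conditions. Unmask with polymer-supported triphenylphosphine in THF containing water for about 72 hours. Keep this potentially explosive aldehyde in small, shielded batches, and never distil it.

Successive yields multiply, so the aldehyde required is n = 0.10 mmol/(c × r), where c and r are the fractional condensation and reduction yields. Taking c as 0.6 gives about 0.17/r mmol, against at least 2/r with double Boc. Precedents are few, so measure both fractions in a pilot.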